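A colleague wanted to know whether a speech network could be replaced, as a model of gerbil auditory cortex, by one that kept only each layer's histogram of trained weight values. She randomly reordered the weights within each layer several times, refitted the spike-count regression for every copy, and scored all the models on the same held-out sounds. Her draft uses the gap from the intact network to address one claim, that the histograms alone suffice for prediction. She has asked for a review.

The analysis suits the claim. Shuffled networks cause trouble when they stand in for networks that were never trained. Shuffling can remove stimulus information that default initialization preserves, and the resulting gap then overstates what learning contributed. Estimating that contribution requires a freshly initialized control, checked against a regression on its own input.

Her question, however, is whether the trained weight distribution is sufficient. Reordering within layers holds that distribution fixed while removing the arrangement, which is precisely the manipulation she needs. Any information lost along the way is part of the answer. A default initialization would generally have a different distribution and so could not test her claim.

She should proceed as planned, computing intact minus shuffled scores for each neuron and reporting the average with its variation across permutations. A clear drop would mean that the histograms alone do not reproduce the intact network's predictive accuracy for these sounds. Closely matching scores would suggest that they do. The comparison can stay as it is.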